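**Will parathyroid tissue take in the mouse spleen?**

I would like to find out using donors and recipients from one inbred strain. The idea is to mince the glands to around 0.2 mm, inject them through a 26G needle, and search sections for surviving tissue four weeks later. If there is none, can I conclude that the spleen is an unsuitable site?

**Best answer:** You could end up rejecting a good site because of your preparation. Mouse thyroid minced that finely and injected by fine needle disappears from the spleen within a month, yet 0.5–0.7 mm pieces survive when given through wider needles. Either size or delivery may be at fault. Parathyroid needs its own check, especially as the thyroid results differ across labs. Compare equal masses of fine and coarse tissue through the same 20G needle, looking on day one and at week four. Start with pieces as close to 0.7 mm as the glands allow.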